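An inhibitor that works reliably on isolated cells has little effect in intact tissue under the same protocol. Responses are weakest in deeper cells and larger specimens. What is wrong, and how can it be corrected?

The inhibitor is most likely not reaching the deeper cells. Isolated cells see the bath concentration almost immediately, whereas in tissue the drug must diffuse inward while being bound or taken up. Diffusion time rises with distance squared, so doubling the thickness takes roughly four times as long.

Extend the preincubation first, comparing your present time with exposures three and ten times longer, alongside matched vehicle controls. Keep the drug present during the assay, stir or perfuse well, and use thinner specimens, ideally 200 to 300 µm, with any sheath or capsule removed. Inhibition that spreads inward with time supports slow penetration.

If the depth gradient persists, the tissue may be depleting or degrading the drug. Use a larger volume, renew it regularly, and reduce serum or albumin. Testing the used bath solution on isolated cells quickly shows whether it has lost activity. Only then try three to ten times the concentration, bearing in mind that surface cells may suffer off-target effects.

Check the viability of the core too, since hypoxia also worsens with size and can alter drug responses. Poor responses in untreated deep cells call for thinner tissue and better oxygenation. If the specimen must stay intact, deliver the drug through its vessels or by local injection, or choose a more permeant inhibitor.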